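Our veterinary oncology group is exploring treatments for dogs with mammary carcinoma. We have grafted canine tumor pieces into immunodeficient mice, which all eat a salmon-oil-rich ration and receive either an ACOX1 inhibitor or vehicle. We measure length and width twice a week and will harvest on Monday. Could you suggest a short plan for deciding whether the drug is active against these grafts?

Measure the living carcinoma across whole sections, scoring only pan-keratin-positive cells with intact nuclei outside necrosis. On such rations, ACOX1 inhibition can deplete cancer while fluid, necrosis and possibly stroma maintain graft dimensions.

Bisect, drain and weigh each graft, then read at least three evenly spaced levels blind, keeping torn sections. Divide viable cancer area by tissue area, including necrosis and stroma but excluding skin and holes. Multiply by drained weight and compare arms, treating size as secondary. This effect is unconfirmed in canine grafts, so check whether composition differs between your groups.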